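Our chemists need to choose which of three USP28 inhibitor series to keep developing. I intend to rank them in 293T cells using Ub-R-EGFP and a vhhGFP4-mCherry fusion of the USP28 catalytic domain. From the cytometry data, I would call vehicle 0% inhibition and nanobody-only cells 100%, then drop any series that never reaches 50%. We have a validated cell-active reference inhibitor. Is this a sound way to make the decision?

Build a catalytically dead copy of your fusion before dropping any series. It shows how much GFP remains with no enzyme activity. Nanobody-only cells cannot tell you that, because their construct also lacks the enzyme's bulk and binding surfaces.

With truncated USP7 on this nanobody and reporter, the dead fusion can be almost as protective as the active one, and potent inhibitors can seem nearly inert. If USP28 behaves likewise, even complete inhibition could miss your 50% cutoff. Treat that as a risk to test. The weaker R35Q nanobody does give a catalysis-dependent, inhibitor-sensitive signal with the USP28 catalytic domain.

1. Make active, dead and no-enzyme constructs with R35Q alongside wild-type vhhGFP4. The mutation can cost some activity, about half in the case of USP7. Don't add the alternative mutation, E103Q, on top, as together they remove the advantage of tethering.
2. Transfect each with the reporter, and include mCherry alone. Give parallel wells vehicle or your reference inhibitor at its validated exposure.
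3. Collect data 24 hours after transfection. Group cells into logarithmic mCherry bins, fit four-parameter GFP curves, and compare the mCherry needed to pass a GFP threshold taken from untransfected cells.
4. Retain wild type only if its dead fusion is near baseline and the reference fully suppresses the active signal at your working expression. Otherwise, take R35Q. If the dead fusion is dark but the reference fails, check exposure and try reducing expression.
5. Run dose responses with the construct that passes. Within one mCherry window, calculate percent inhibition from GFP as 100 × (vehicle − treated)/(vehicle − dead).

Choose your series from those curves, and discard none on the original scale.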